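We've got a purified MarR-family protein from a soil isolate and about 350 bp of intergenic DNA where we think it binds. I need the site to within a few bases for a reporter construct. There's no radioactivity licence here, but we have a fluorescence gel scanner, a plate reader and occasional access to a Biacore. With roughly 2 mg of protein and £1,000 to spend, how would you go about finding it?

I'd map it by fluorescent gel shifts, which need little protein and no Biacore time.

- First confirm binding to the whole fragment. Use about 5 nM Cy5-labelled PCR product, 10 nM to 1 µM protein and 25 ng/µl poly(dI-dC), on a cold 6% native gel in 0.5× TBE.
- Order 13 duplexes of 50 bp, overlapping by 25 bp. Give one strand of each a common tail that anneals to a single Cy5 oligo, so you only pay for one label. Expect roughly £300 to £450.
- Trim the best tile from each end in 2 to 3 bp steps, using unlabelled duplexes as competitors, until binding drops.
- Mutate each half-site to confirm the result. The mutant also makes a good reporter control, provided you spare the promoter elements.

Before ordering, look for a 14 to 20 bp inverted repeat near the promoter. MarR proteins usually bind these, so testing a good candidate directly could save you the tiling. There may be more than one site.

If you can send samples for capillary fragment analysis, DNase I footprinting with a FAM-labelled fragment is a good alternative, especially for multiple sites. The Biacore is better if complexes fall apart in gels, and the same tailed probes can be captured on a biotinylated linker. If your protein has even one cysteine, include fresh 1 mM DTT in the binding and Biacore buffers from the start. Oxidation makes some MarR proteins release DNA, and may link others into multimers that give SPR signal on every tile. Keep a few flanking bases in your final construct.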